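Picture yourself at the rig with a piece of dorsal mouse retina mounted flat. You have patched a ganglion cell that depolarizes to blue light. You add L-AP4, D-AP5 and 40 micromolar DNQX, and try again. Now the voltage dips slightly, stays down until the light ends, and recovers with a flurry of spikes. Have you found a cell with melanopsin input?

Look at the sign. Melanopsin depolarizes slowly, grows with brightness and lingers. Your dip suggests surviving OFF input. DNQX at this dose probably leaves some GluK1 kainate receptors working, so darkness still excites the cell and light takes that excitation away.

What you should do is add one micromolar ACET, which blocks those receptors. Leakage should largely disappear, while melanopsin responses survive. Only then can you expect a nearly flat trace from a cell without melanopsin input.

Next time, record at every stage: control, L-AP4, all three drugs, then all four. Use fifteen-second steps from about 11 to 13.5 log photons per square centimeter per second. Compare the trace's lower edge in the last five seconds with baseline, and look at offset separately. Give control cells equal time without ACET to exclude slow wash-in.

Now, this evidence rests on one cell type, and not every lab sees leftover responses. Population spike recordings may miss them entirely. So test your own preparation by measuring voltage before and after ACET.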